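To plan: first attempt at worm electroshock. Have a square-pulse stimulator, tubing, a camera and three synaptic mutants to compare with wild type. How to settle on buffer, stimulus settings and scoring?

I'll start from the commonly used conditions, M9 buffer and a 3 s train of 3.5 ms pulses at 200 Hz and about 47 V, and score time to recovery. Since the effective dose depends on geometry, I'll tune only the voltage, using wild type, before testing mutants.

I'll load about five synchronized day-one adults, cleared of bacteria, into roughly 15 µl of M9 in clear tubing, with snug copper wires plugging the ends about 1 cm apart. Marking the wires will keep that gap constant. Salt and temperature affect current, so I'll use one buffer batch at 20 to 22 °C and reload any tube with trapped air. Each group gets fresh buffer, clean electrodes, a minute to settle and one shock.

For the pilot, I'll try sham, 30, 40, 50 and 60 V, with three tubes each. I want the lowest setting at which nearly all worms convulse and recover, ideally in about 30 to 60 s. If nothing happens, I'll check contact and output under load. If worms stay down, I'll reduce the voltage. Some electrolysis bubbles are normal. Either unc-25 or unc-49 would make a good slow-recovering positive control.

I'll film from 30 s before the shock until five minutes after, with a stimulus indicator in frame. Scoring blind, I'll time from the end of the train to the first three consecutive sinusoidal bends. Worms touching an electrode get excluded, while those that never recover stay in as censored observations. Synaptic mutants may move poorly anyway, so each strain needs shams and baseline thrashing counts. If one barely swims, the fraction convulsing across voltages will be the better measure.

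For the comparison, I'll run about ten tubes per genotype over at least three days, interleaved with wild type, treating the tube as the replicate. Adding one lower voltage, where about half of wild type convulse, should catch differences that the full shock hides.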